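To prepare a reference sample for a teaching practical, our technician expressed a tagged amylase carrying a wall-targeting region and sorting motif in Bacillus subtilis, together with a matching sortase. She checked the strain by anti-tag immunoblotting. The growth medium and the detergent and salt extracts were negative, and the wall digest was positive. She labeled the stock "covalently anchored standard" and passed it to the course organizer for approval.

The customary check is to wash the cells, digest the wall and call whatever appears only in the digest covalent. Its flaw is that digestion also releases entangled or strongly adsorbed proteins, which can outlast both washes with no help from a sortase. Supplying a sortase does not show that it acted.

Before approval, she should make an otherwise identical construct with a disabled sorting motif and process the two strains together. Each needs a medium sample and separate buffer, SDS, LiCl and wall-digest samples, loaded equally by optical density times culture volume. Cells without the tagged protein will check the antibody, and a known non-covalent wall protein will check the washes.

If disabling the motif moves amylase into the medium or washes, she can label the stock "motif-dependent anchoring," even if a substantial wall band persists. If it changes nothing, the question stays open, and she should test purified walls after boiling in SDS or seek the linked peptide by mass spectrometry. Until then, the label should read "tightly wall-associated."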